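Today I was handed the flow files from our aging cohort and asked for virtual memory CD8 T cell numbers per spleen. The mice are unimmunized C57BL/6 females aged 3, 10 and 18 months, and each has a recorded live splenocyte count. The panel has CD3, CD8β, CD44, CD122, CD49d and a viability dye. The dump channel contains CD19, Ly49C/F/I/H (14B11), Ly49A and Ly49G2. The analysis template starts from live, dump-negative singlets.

Ordinarily one counts everything that is CD44hi CD122hi CD49dlo, and the weakness is that Ly49+ CD8 regulatory cells get counted too. They crest in middle age and apparently persist without T-bet, unlike virtual memory cells, so the error would not cancel across ages or genotypes. My 10-month group would be especially exposed, and I would need to split the gate by Ly49.

But this dump channel already contains 14B11, Ly49A and Ly49G2. Those cells are removed before I draw the memory gate, so the standard count is right. A further correction would subtract them twice.

I will run the template, selecting CD3+ CD8β+ cells, then CD44hi, then CD122hi CD49dlo. For each mouse, I will divide the gated events by all live singlets and multiply by the splenocyte count. Then I will compare ages.

Not every lab sees the same regulatory cell pattern, so anyone wanting to claim it for our mice should check with a dedicated stain. My counts do not depend on it.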